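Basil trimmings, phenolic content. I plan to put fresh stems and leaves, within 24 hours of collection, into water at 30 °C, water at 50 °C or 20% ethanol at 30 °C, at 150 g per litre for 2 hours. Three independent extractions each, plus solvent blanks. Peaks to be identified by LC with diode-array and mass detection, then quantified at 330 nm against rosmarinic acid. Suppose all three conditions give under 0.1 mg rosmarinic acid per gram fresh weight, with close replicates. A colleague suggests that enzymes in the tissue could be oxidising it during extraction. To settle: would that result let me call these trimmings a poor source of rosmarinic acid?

Mild extraction in water or dilute ethanol is a method suited to dried herbs, often already heat treated. It silently relies on the tissue being largely inactive, so that whatever dissolves survives until analysis. Fresh basil lacks that property. It contains active polyphenol oxidase and peroxidase, as the rapid blackening of bruised leaves shows, and rosmarinic acid, with two catechol groups, is an excellent substrate.

Intact cells keep most of their rosmarinic acid in the vacuole, and releasing it also exposes it to these enzymes. Water at 30 °C favours oxidation, 50 °C damages membranes without reliably inactivating the enzymes, and 20% ethanol is too weak to stop them. Basil commonly contains very roughly 0.5 to several milligrams per gram fresh weight, so the result would require losses of about 80% or more. That is quite plausible when browning takes minutes and extraction takes two hours. Cells that remain intact would lower recovery further by retaining their contents. All three conditions share these weaknesses, and neither close replicates, blanks nor mass detection would expose them.

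The result would therefore not justify calling the trimmings a poor source, and the colleague's explanation is the likeliest one. A portion of the same lot should be frozen in liquid nitrogen, ground and extracted without thawing in acidified 70–80% ethanol, or dropped directly into boiling solvent. Rosmarinic acid spiked into both this and the original extraction at the start would reveal destruction. Only a low value after enzyme inactivation, with good spike recovery, would show that the material is poor.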